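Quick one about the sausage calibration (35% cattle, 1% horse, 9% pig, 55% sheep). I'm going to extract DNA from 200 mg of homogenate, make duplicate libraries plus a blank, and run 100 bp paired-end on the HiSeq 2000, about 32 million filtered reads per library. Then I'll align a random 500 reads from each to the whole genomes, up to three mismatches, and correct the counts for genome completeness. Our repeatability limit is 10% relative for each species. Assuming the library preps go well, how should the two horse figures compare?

Read counting is a sampling process, so its precision depends on how many reads you actually assign to each species. The 32 million don't help if you only align 500. At 1% horse, you expect about five horse reads per library, with a standard deviation of about 2.2, or roughly 45% relative. Correcting for genome completeness rescales the count without reducing that scatter.

So the two horse figures will probably disagree by far more than 10%, even with perfect preps. Three reads against seven, or 0.6% against 1.4%, would be quite ordinary. At these counts you essentially need a tie to pass, which happens roughly one time in eight, and a failure would tell you nothing about the libraries.

You need roughly 800 horse reads per library, or 80,000 in total, for sampling alone to keep duplicates within 10% about 95% of the time. I'd align at least a million from each. That gives about 10,000 horse reads and 1% sampling error, so the comparison will really test your preps.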